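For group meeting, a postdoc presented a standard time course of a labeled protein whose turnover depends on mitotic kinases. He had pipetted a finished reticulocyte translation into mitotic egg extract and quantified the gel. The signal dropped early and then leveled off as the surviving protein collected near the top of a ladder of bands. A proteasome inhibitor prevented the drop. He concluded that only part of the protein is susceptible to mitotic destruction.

Adding the translation directly is customary, but it assumes that the protein arrives unmodified. Reticulocyte kinases can phosphorylate it beforehand. Where intermediate forms are destroyed and hyperphosphorylated forms are spared, this shortens the vulnerable period and leaves a larger residue. His inhibitor control cannot detect that effect.

He should divide a fresh translation and keep half untreated. The other half needs 30 minutes at 37°C with immobilized alkaline phosphatase, enough to bring the protein down to its fastest band. Both halves should then pass through desalting spin columns. This takes out the beads, and the phosphatase with them, so the extract's own phosphorylation proceeds undisturbed.

Next he should assay both in one extract, matching radioactivity and lysate volume, and express the total of all bands relative to time zero. The final level deserves particular attention. If the treated half shifts to the top more slowly and leaves less behind, his original figure understated susceptibility. If the curves coincide, direct addition is adequate. The effect has been shown for only one protein, so its size for his must be measured.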